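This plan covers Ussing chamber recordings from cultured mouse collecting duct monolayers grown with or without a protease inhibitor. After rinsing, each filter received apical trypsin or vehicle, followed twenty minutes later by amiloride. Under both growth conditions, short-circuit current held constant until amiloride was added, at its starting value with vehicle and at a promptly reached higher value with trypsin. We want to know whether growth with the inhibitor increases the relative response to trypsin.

The primary outcome will be the ratio of plateau to baseline amiloride-sensitive current.

That ratio misleads when the response fades after an early peak or when current increases without treatment, as happens in freshly dissected collecting ducts. Such recordings call for a fixed early reading corrected with mock-treated cells. Our vehicle traces are flat and our trypsin responses are sustained, so the conventional analysis applies.

For each filter, we will average the current over the two minutes before trypsin or vehicle and over the two minutes before amiloride. We will subtract the current remaining in amiloride from both averages, then divide the later value by the earlier one. Vehicle filters will be displayed for reference, with no drift adjustment applied.

Ratios from trypsin-treated filters will be compared between growth conditions, with culture batch as a blocking factor. We will also report absolute currents, because a low baseline can make a ratio large and unstable. A greater ratio after growth with the inhibitor will be interpreted as more trypsin-activatable current relative to baseline.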